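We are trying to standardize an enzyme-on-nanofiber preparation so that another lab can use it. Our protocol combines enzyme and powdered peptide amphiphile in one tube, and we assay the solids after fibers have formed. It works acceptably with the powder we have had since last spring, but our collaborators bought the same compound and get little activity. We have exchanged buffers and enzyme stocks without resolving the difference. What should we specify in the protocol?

Most labs would specify a supplier and purity grade, but neither controls how much peptide is already assembled. Your powder may have formed structures during storage, while theirs releases more monomer, which can inhibit an enzyme that binds finished fibers harmlessly.

Have both labs measure activity with no peptide, newly dissolved peptide, and purified fibers, matching the peptide amounts. The precedent is narrow, involving RubisCO and a handful of similar peptides, so let this decide.

If the inhibition tracks monomer, specify that enzyme must only ever meet purified fibers. Using a peptide of opposite charge to the enzyme, make a 2.5–5 mM solution in suitable buffer, give it a short sonication, and allow three days at room temperature. Ultracentrifuge at roughly 400,000 g for one hour at 4 °C, and throw away the liquid with its remaining monomer. Resuspend in fresh buffer, introduce enzyme for 16–20 hours at 4 °C, and collect again.

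Both labs should report total pellet activity as a fraction of a matched soluble control. Avoid prescribing a powder age, because aging is unpredictable.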